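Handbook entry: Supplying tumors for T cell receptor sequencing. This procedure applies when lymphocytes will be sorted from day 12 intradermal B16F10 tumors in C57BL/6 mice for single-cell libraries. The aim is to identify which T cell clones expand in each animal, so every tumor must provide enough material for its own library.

1. Harvest cultures before they pass 80% confluence, splitting about daily, because crowded cultures pellet black.
2. Inspect every pellet, and do not accept black as normal. For at least one stock in this model, black cells give smaller day 12 tumors than gray to white cells, leaving less tissue to sort from.
3. If the pellet is black, try a new thaw and allow 3–5 passages, because good viability does not rule out poor growth.
4. When the pellet is gray to white and at least 95% viable, inject and confirm the sorter booking.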